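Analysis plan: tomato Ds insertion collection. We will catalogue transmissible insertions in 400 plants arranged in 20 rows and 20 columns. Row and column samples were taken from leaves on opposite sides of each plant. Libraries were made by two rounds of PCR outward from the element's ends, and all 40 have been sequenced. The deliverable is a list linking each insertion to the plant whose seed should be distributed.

Calling criterion. Calls will rest on detection in both axes. We will require neither two junctions nor heterozygote-like depth, because amplification differs greatly between junctions, and those filters would remove real insertions. A given junction behaves similarly across pools, so replication is informative even for weak sites.

Processing. We will verify Ds bases beyond the primer, align the flanks, and shift reverse-read starts seven bases left for the eight-base duplication. Both ends will be summed. Each count will be multiplied by the mean pool total divided by its own pool's total.

Classification. A low floor will be set from background in unrelated pools. Sites exceeding it in exactly one row and one column will be assigned to the intersecting plant, even if the counts differ tenfold. Single-axis sites will be labelled probably somatic, and ubiquitous sites ancestral. Sites in several rows and columns will need genotyping.

Validation. End bias depends on the protocol, so we will measure it among our two-axis calls. Progeny tests will include weak and one-ended calls, since pool agreement only implies inheritance.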